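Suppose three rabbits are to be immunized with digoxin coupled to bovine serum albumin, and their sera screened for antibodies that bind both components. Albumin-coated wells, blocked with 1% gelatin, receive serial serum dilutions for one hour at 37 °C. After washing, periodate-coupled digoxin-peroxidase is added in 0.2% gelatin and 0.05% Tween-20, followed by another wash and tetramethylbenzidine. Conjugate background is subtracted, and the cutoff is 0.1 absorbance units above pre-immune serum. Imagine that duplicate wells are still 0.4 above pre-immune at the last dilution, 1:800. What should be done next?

For a well to turn blue, something must link the albumin coat to digoxin-peroxidase, so it is worth asking what else could make that link. Albumin binds digoxin weakly, and periodate-treated conjugate can be sticky, but both effects appear in your conjugate background and pre-immune wells. Neither should add 0.4 only with immune serum.

Gelatin is an imperfect blocker, so ordinary anti-digoxin IgG could stick to the well and capture conjugate, which pre-immune serum would not reveal. At 1:800, however, total IgG is roughly 10 μg/mL, only a small fraction recognizes digoxin, and little of that should survive blocking and detergent exposure. This is more of a concern at your lowest dilutions, and gelatin-only wells will measure it.

Residual immunogen could also join separate anti-albumin and anti-digoxin antibodies into a complex that bridges the assay. This is most plausible soon after a boost, since antibody excess promotes clearance. It limits any claim that a single molecule carries both specificities, which would require testing purified monomeric IgG, but it does not prevent you from titrating the screening signal.

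The next step is to extend the dilution series, because 0.4 above pre-immune is still four times your cutoff and you have not reached the endpoint. Repeat twofold dilutions from 1:400 to about 1:51,200 for each rabbit, with matched pre-immune serum and gelatin-only wells. If the signal is already falling proportionally, the endpoint will be roughly 1:3,200, and higher if the curve is shallower. Until then, report the titre as at least 1:800, with the endpoint not reached.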